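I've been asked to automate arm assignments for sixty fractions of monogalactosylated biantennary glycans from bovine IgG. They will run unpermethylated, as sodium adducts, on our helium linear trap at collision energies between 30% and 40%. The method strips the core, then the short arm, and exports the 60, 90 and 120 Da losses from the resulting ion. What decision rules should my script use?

Varying collision energy is the obvious concern, but 30–40% lies well within the span where these ratios barely move. What matters more is that I am fixing thresholds for an ion with a history. Intensity patterns can carry over something from earlier cleavages, and a template from another route would bias every call alike.

Here, any glycan with a longer 6-arm loses its 3-arm last. That shifts the usual 5:3.5:1 to about 4:6:1, an unexplained property of these ions. A script that picked the biggest peak would label both isomers as having a longer 3-arm.

So a leading 90 Da loss cannot be my test. I'll make cleavage order a required input, and for this order call 1→6 at 4 : 6±1 : 1±0.5. A 1→3 call will need a 90 Da loss at least five times each of the others. Anything between gets flagged as a possible mixture. Before releasing the table, I'll rerun representative 6-arm fractions with the cleavages swapped, looking for 5:3.5:1.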